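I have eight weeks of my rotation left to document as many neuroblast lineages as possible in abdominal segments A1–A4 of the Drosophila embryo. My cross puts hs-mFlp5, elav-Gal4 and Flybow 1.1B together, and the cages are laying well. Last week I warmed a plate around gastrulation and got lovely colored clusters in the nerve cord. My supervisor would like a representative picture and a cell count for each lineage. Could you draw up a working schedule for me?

Build the schedule around two sets of embryos, one shocked near gastrulation and one at stage 11. Simply repeating last week's plate would leave you short of roughly six of the thirty or so lineages. The reason seems to be that cells recombine only after delaminating as neuroblasts, so an early pulse largely misses those that leave the neuroectoderm later.

On the first day, make a one-hour egg collection at 25°C for each set. Shock the early set once at stages 5–8 (about 2.5–3.5 hours after laying) and the late set once at stage 11 (about 6–7 hours). Seal the agar plates and try 28 minutes in 37°C water, shortening the pulse if clones run together.

Overnight, keep both at 14.5°C to limit additional recombination. The early set stays for 16–18 hours and the late set for 20.

On the second day, return them to 25°C to build fluorescence, allowing 5.5 hours for the early set and 2 for the late. Image living embryos at stages 16–17, with unswitched GFP as your map of cortex and neuropil. Name each cluster from its location and the axons it shows.

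Every week, count your examples of each lineage in each set. Look to the late set for NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Use the early set for early lineages, because a late pulse misses their older progeny. Where a gap persists, move the pulse nearer that neuroblast's delamination. These windows are practical starting points based on limited evidence, and NB5-5 may elude you regardless.

In your report, call the counts "labeled cells per clone." The switch often follows the first division, so NB1-1 may always lack aCC and pCC, NB1-2 may always lack TB, and NB4-2 will seldom include RP2. List the omissions against dye-labeled references. If your supervisor needs full counts, label single neuroectodermal cells with DiI.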